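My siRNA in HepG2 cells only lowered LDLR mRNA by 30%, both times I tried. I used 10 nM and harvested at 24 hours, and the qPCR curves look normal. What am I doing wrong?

Poor delivery is the likeliest problem, since HepG2 cells clump and transfect unevenly. I would try these in order:

1. Reverse transfect a single-cell suspension with RNAiMAX, using about 1.5 µL and 60,000 cells per well of a 24-well plate. Include a validated GAPDH siRNA and a nontargeting control. GAPDH knockdown below about 70% points to delivery.

2. On the same plate, compare 10, 25 and 50 nM at 24 and 48 hours, since your conditions may be too mild.

3. If GAPDH falls but LDLR does not, try two or three other siRNAs or a pool.

Keep serum conditions identical across wells, because sterol depletion induces LDLR and can mask knockdown. If delivery stays poor, switch to electroporation or lentiviral shRNA.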